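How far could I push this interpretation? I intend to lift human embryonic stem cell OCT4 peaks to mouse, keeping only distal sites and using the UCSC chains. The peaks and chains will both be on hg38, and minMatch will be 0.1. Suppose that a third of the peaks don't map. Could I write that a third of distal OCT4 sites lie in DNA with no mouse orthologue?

Best answer. Most people would first ask about mismatched genome builds, but your peaks and chains both use hg38. The weak point is turning one procedure's silence into a statement about the world. Methods that hunt for resemblance differ in what they latch onto and what they filter away, so each stays silent about some things that another can detect.

Your unmapped third would mix peaks that really lack a counterpart with peaks that this chain-building pipeline passed over. Your sentence would therefore exaggerate how much OCT4 binding falls outside shared sequence. All you could write so far is "not mapped by liftOver".

To say more, require failure in both the chains and an independent multispecies alignment, because even a threshold of 0.1 leaves many alignable regions behind. Ensembl's mammalian EPO is suitable. With assemblies matched, submit the full distal set and pass any peak with at least one base paired to a mouse base. EPO might also leave a third unplaced without its being the same third, so intersect the failure lists. Examine the flanking genes of some rescued peaks, and write your sentence about the intersection, using the words "not alignable by either method".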